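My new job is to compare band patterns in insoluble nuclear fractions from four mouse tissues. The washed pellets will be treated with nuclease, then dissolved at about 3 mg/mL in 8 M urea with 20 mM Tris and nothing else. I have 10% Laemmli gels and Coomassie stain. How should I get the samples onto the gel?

Stringy DNA is the obvious worry with nuclear material, but the nuclease deals with that.

What makes me pause is a molar concentration of denaturant going into a detergent-based separation. When the denaturant is a salt, it can throw the detergent out of solution and upset stacking. Guanidinium chloride does both, which is why running it directly means matching samples at about 3 M and stopping early to flush the wells and change the buffer.

That trouble needs ions, though, and urea is uncharged. It neither precipitates dodecyl sulfate nor adds appreciable salt, and 20 mM Tris is harmless.

So this is an ordinary gel. I'll add one volume of 5× Laemmli buffer to four of extract, leave it at room temperature as usual for urea samples, load about 20 µg per lane, and run straight through before staining.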